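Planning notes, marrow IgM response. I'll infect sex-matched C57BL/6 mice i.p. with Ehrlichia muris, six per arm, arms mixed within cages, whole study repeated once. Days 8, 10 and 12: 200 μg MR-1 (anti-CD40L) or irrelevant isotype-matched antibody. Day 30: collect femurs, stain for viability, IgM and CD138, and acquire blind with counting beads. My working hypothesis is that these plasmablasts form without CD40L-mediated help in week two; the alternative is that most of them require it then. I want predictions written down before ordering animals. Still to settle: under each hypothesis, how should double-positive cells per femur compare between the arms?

MR-1 prevents CD40L on helper T cells from engaging CD40 on B cells, and three 200 μg doses should give effective blockade through week two. IgM-secreting cells generally retain surface IgM, so the stain should capture the intended population. Bead counts per femur also avoid the distortion that infection-driven changes in other marrow cells would introduce into percentages.

One risk is that a dependent population could recover between the last dose and day 30, mimicking independence. That would require blockade to lapse early and most of the missing cells to be replaced. Since IgG clears over days to weeks, inhibition should continue well past day 12, making complete catch-up unlikely. The same persistence means that a deficit would reflect a requirement from day 8 onward, without a sharp endpoint at day 14.

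Another risk is that blockade could impair bacterial control and indirectly alter plasmablast numbers. To confuse the hypotheses, this would have to create or conceal a severalfold loss. The first week of T cell priming proceeds untouched, so a modest shift is more plausible than an effect of that size.

Under the working hypothesis, live IgM-positive, CD138-positive cells per femur should be similar in the two arms, giving an MR-1 to control ratio near one. Under the alternative, the MR-1 arm should have markedly fewer, with less than half of the infection-induced population remaining and counts falling towards the uninfected background if dependence is nearly complete. The design can distinguish these outcomes. Similar counts, with an interval excluding a halving, would support independence during the blockade while leaving open a role for help before day 8.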